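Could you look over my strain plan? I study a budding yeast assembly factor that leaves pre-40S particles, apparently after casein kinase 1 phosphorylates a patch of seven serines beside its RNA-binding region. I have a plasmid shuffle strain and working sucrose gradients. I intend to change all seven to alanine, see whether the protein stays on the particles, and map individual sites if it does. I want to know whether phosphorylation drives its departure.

Build partial mutants alongside the seven-alanine version now. Those serines may also help grip the particle, so replacing them all could let the factor fall off unphosphorylated and look normal. A subset mutant may keep its grip and reveal the block.

Prioritise conserved serines spaced three residues apart, which suit this kinase. Mutate that group together and in overlapping pairs, compare growth and gradients with wild type, and pursue whichever mutant is retained most. Evidence for such masking is limited to one protein, but a healthy seven-alanine strain cannot settle your question.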